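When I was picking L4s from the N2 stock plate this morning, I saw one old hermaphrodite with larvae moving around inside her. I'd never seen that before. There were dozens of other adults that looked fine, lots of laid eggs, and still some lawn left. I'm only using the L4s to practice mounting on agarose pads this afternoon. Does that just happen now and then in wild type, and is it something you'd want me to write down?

Yes, that happens now and then in N2. It is called bagging, or a "bag of worms". As hermaphrodites age, their egg-laying muscles and vulva work less well, so an egg sometimes stays inside long enough to hatch. One old animal among dozens of healthy adults, with food left and plenty of laid eggs, is nothing to worry about, and your L4s are fine for this afternoon.

It doesn't need a formal record, though a line in your notebook is a good habit, such as "N2 stock, one bagged old adult, others normal, food present". I'd only want to hear about it if you started seeing it in several young, well-fed adults, in which case we'd go back to a fresh stock. Starvation also causes bagging, so if the lawn is getting thin, move three or four L4s to a new seeded plate while you're picking.

If she's still there, put her on one of your practice pads. It's a useful chance to learn what internal hatching looks like at higher magnification.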